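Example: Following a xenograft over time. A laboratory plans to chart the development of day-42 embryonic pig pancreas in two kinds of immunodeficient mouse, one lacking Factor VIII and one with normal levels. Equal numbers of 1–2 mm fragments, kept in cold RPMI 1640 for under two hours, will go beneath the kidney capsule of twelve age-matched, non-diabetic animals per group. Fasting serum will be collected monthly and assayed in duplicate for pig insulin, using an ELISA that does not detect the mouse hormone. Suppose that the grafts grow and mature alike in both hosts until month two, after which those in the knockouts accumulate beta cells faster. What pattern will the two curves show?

I start with what the ELISA responds to, which is the pig insulin in circulation. That depends on the number of graft beta cells, how much each secretes and how quickly the hormone is cleared. Mouse insulin is invisible to the assay, so a failed graft would read at background, and equally growing grafts should give overlapping curves unless the hosts drive or clear secretion differently.

Could secretion per cell hide the extra growth? Fasting insulin is under feedback control, so I would not expect it to track the mass of an animal's only pancreas. Here, though, the graft begins as a small contributor beside an intact mouse pancreas, and the assay measures only its share. As that share grows, the mouse islets can reduce their output. Mice also tend to have higher blood glucose than pigs, so the pig cells should keep secreting during a fast. Feedback would flatten the curves mainly once the grafts were large enough to pull glucose down themselves. To erase a twofold difference in mass before then, each cell in the knockouts would have to secrete half as much, and I see no reason for Factor VIII deficiency to cause that.

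I also wonder about sampling haemophilic mice, since haemolysis releases an enzyme that degrades insulin. It would have to be substantial and consistently worse in the knockouts to conceal a growing difference. That is unlikely with careful collection and would be visible in the serum.

I therefore expect both curves to start near the detection limit and rise together through month two. They should then separate, with the knockout curve climbing faster and the gap becoming clear over the next one or two samples or somewhat later. Both may eventually level off, so the insulin ratio need not equal the ratio of beta cell mass, but the knockouts should show the higher pig insulin.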